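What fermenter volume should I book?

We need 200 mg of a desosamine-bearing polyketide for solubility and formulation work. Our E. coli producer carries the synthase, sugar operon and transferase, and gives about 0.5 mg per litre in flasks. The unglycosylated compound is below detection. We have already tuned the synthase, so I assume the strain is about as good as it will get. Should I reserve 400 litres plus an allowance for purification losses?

Before booking, grow your producer beside an otherwise identical strain without the sugar genes, in triplicate. Work out R = (glycoside + residual aglycone) / (aglycone in that control). Use molar concentrations, with separate calibration and recovery checks for each compound.

Your volume assumes that the strain has little headroom, and a missing aglycone peak cannot establish that. A sugar pathway can drag polyketide output down more than tenfold while still glycosylating all that is left.

If R is far below one, knock out whichever of rmlC, wecDE and vioAB your host has, leaving rmlA and rmlB intact. That stops competing pathways from consuming TDP-4-keto-6-deoxy-D-glucose, the precursor of your sugar. Assay with additional tenfold and hundredfold dilutions, then try extra sugar gene copies in the new host.

A tenfold gain is plausible and would turn 400 litres into 40 before losses. It rests on limited flask evidence, though, and 1/R is only a rough guide to headroom. Size the booking from the titre you measure in a small fermenter run.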